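"The bacteria released nothing" is an easy misreading when chromatography finds no peptide in reactor fluid from leaky *E. coli*. The peptide may be plentiful, probably packed in tiny membrane bubbles that acid extraction leaves shut. Heating in detergent reveals it on a gel.

"Injury switched this gene on" can be equally mistaken. A tadpole's notochord, the rod stiffening its tail, stains for RNA more readily after amputation because cutting lets reagents in. Each method reports only the material it can get at.

**Exercise**

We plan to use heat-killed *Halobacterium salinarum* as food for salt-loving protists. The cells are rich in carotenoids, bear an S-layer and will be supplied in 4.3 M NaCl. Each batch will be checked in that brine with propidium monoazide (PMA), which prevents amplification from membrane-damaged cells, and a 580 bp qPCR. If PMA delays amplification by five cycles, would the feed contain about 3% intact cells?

**Solution**

Once again the target lies within a wrapper. The protein S-layer probably shields DNA from PMA, much as unopened notochord shields RNA. Unreached DNA still amplifies, so properly killed feed could be discarded. Indeed, with salt also weakening the dye, five cycles is normal for entirely dead cells. The result would not establish that any were intact.

Unlike the peptide extraction, this test must preserve membranes. Resuspend a sample in 2 M NaCl and 25 mM KCl, with 15% sucrose to support live cells. Allow 10 minutes in 5 mM EDTA to take the S-layer apart, then apply 50 µM PMA. Both EDTA and the long target are necessary: expect only about 6 cycles without the former, or 3 with a 100 bp target. Judge batches once killed controls exceed 10 cycles and live controls remain near zero.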